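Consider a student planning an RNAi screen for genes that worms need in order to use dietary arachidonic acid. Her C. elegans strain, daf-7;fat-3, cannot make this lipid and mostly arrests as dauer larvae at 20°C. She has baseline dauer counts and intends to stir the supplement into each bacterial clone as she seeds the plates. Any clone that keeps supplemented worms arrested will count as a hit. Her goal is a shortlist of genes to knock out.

The screen depends on a working rescue, so she should use methyl arachidonate. Added to bacteria just before seeding, the free acid can fail at a dose where the methyl ester reduces dauer formation. Every clone would then resemble a hit, or she might wrongly dismiss the lipid. The sodium salt may fail likewise.

For each 10 mL plate, she should mix 5 µL of 100 mM ester in ethanol into the bacteria, giving 50 µM over the agar volume. Before screening, she must confirm rescue on her control RNAi bacteria against ethanol alone.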